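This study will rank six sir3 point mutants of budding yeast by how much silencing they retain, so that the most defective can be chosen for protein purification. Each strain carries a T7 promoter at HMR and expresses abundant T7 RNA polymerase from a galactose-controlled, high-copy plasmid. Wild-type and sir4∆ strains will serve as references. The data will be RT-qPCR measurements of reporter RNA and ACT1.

The customary design, steady growth in galactose, would squeeze the scale on which the mutants are ranked. Wild-type repression is only about 2.5-fold under those conditions, whereas it is about 200-fold two hours into induction. The cause of this difference is unknown.

Strains will therefore be grown selectively in 2% raffinose to an OD600 near 0.7. After an uninduced sample is taken, prewarmed 20% galactose will be added to a final 2%, and density will be held steady with galactose medium. The comparison will use two-hour samples, provided the sir4∆ signal is strong by then.

Total RNA will be reverse transcribed with random primers. Each strain's fold repression will be the sir4∆ reporter/ACT1 ratio divided by its own. Undetectable signals will yield lower bounds, and those strains will not be ranked against one another. Polymerase-free controls will show background, and immunoblots will check for equal induction.

Continuous cultures will be accepted only if they reproduce the early ratios at matched density. Mutants will be chosen on their two-hour values, reported as such.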